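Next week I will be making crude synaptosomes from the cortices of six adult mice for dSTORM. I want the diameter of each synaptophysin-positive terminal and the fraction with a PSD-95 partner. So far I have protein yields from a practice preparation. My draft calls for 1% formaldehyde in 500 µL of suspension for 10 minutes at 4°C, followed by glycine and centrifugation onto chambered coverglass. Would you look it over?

Even that gentle formaldehyde treatment causes clumping, which can inflate diameters and give terminals unrelated PSD-95 partners. Rejecting big clusters leaves those false pairs behind.

Replace it with EGS, or ethylene glycol bis(succinimidyl succinate), which is compatible with staining both targets. Pass the preparation, in ice-cold PBS without Tris, once through a 27-gauge needle. To 490 µL, add 10 µL of 100 mM EGS freshly dissolved in dry DMSO. Stop fixation after 10 minutes with 50 mM glycine, pH 7.0, for half an hour at 4°C.

Skip the centrifuge. Synaptosomes carry negative charge and will bind polylysine-coated chambers during a one-hour incubation. Wash twice with PBS, apply 0.05% Triton X-100 for 10 minutes, then block and label.

The improvement hasn't been quantified, so confirm that brightfield sizes match an equally dense unfixed sample. Try several loadings, and suspect chance neighbors if pairing climbs with density. Both tests miss aggregates formed before fixation. Limit those by minimizing pelleting and waiting, and look for them as VGLUT1/VGAT double positives before reporting your paired fraction.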